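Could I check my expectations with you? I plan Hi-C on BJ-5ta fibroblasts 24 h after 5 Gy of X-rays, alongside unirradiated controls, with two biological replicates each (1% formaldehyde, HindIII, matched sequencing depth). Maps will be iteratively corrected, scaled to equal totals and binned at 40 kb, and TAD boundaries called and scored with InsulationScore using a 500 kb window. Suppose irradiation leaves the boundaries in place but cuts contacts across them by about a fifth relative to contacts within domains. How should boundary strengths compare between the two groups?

Let's draw two domains as triangles along the diagonal and slide a 500 kb square past them. Inside a large domain, the square collects within-domain contacts. At the boundary, it collects contacts crossing from one domain to the other, so the score dips. If we cut those crossing contacts to 0.8 of their relative level, the dip deepens by about 0.32 log2 units. Scaling to equal totals preserves that contrast, and iterative correction should largely preserve it, because it applies one factor per bin and cannot generally cancel a change specific to crossing pairs.

Now we should ask whether the scoring could create or hide the difference. The algorithm normalises to the chromosome mean and measures strength from the shape of the local valley, so a uniform shift in the profile has no effect. Its threshold could mislead us, though: if weak boundaries become callable only after irradiation, they enter that group's average and dilute the increase. To reverse the result, we would need many such additions or a substantial difference in noise. With fixed boundary positions, matched depth and identical settings, that is unlikely, and scoring a common set of positions removes the selection problem.

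We should also consider domains that are small relative to the window. There, the squares flanking a boundary already cross neighbouring boundaries, so the shoulders fall along with the valley. This can trim the gain appreciably, but erasing it would require the shoulders to contain as large a share of crossing contacts as the valley, which is not true of a typical called boundary.

So we expect stronger boundaries in the irradiated cells, at essentially the same positions, with deeper insulation minima and a strength distribution shifted upward. Roughly 0.3 log2 units is the ideal gain in valley depth for well-separated boundaries. The reported strength need not rise by exactly that amount, or by 20%, because it also depends on domain size and the algorithm's smoothing.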